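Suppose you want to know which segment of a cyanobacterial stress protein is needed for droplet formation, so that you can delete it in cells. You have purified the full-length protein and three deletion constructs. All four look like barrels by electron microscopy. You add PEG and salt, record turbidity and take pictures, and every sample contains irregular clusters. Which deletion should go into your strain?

You cannot choose yet, because you have only compared barrels. The segment you want may be tied up inside them, and crowding simply sticks barrels together. So first titrate urea until light scattering shows dissociation while circular dichroism still shows a folded core. If no such window exists, urea is unsuitable. Otherwise, treat each construct before adding PEG and salt, and finish at the lowest urea concentration that serves all four. Now ask which deletion loses droplets under the microscope. Repeat without urea in a mutant background that cannot assemble, to check that denaturation is not choosing your answer.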